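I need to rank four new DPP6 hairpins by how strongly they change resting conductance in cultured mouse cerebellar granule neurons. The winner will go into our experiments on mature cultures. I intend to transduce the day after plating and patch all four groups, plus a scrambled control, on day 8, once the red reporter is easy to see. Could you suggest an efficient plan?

Check the recording age before ranking. DPP6 knockdown in these neurons can change resting conductance far less at days 8–10 than at two weeks, so day 8 could make a useful hairpin look weak, even beside matched controls. Your four may each have their own time course. From one preparation, patch about ten cells per hairpin and ten controls at days 8–10, then repeat on sister coverslips at days 14–18. Rank early only if every gap from control, and the controls themselves, stay similar. If gaps grow or controls drift, begin your ranking at days 14–18.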